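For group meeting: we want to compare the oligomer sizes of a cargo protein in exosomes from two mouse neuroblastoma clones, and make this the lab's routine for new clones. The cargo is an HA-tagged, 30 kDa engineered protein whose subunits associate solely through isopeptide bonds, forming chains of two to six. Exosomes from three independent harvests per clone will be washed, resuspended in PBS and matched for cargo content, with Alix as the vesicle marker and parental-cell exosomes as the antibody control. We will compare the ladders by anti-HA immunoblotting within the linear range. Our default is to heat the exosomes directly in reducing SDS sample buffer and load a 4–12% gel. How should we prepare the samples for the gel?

The ladder needs to reflect the chains that were in the vesicles, so the question is whether anything in the preparation could break, extend or selectively lose them.

The reducing agent opens disulfides, but isopeptide bonds are amides and will survive it. Since these are the only links between your subunits, reduction costs you nothing, and it removes any disulfides formed during handling that could imitate a longer chain. SDS likewise has no noncovalent cargo assemblies to destroy.

SDS also opens the vesicles, which could expose the cargo to proteases or let subunits meet and form new links. However, both proteolysis and efficient isopeptide formation require folded protein, and heating directly in SDS unfolds it as the membranes dissolve. A separate mild lysis would give those reactions more opportunity, while precipitation would add a step at which long and short chains might be recovered unequally.

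Heat itself can nick proteins, particularly at Asp-Pro bonds, but appreciable cleavage takes acid or prolonged boiling, and a few minutes in sample buffer should do very little. Boiling can also aggregate very hydrophobic proteins, chiefly those with several membrane spans, but nothing you describe puts the cargo in that class. The PBS contributes modest salt and only a few millimolar potassium, too little to precipitate SDS in a warm sample, and the detergent should be in large excess over vesicle lipid at ordinary blot loadings.

Chains of two to six subunits will be about 60–180 kDa, which a 4–12% gel resolves well along with any monomer. Their junctions may shift them relative to the markers, but equally in both clones. The HA tag has a further effect, because a hexamer carries six copies, so intensity reflects subunit mass more closely than the number of chains. Transfer efficiency also varies with size. Both biases apply to the same rung in each clone, so they do not undermine a comparison within the linear range. Your parental exosomes will reveal any unrelated bands from the antibodies.

None of this calls for a different preparation. Keep your default: add reducing SDS sample buffer directly to the washed exosomes, heat for about five minutes at 95°C and load the 4–12% gel. It is a suitable routine for new clones too.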